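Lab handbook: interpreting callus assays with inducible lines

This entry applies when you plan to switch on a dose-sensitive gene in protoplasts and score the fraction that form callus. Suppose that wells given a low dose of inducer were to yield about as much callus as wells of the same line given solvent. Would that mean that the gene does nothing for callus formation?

It would not, because both sets of wells could share a gain. Arabidopsis XVE-YUC1 protoplasts form callus more often than wild type even without inducer, so check for this in other lines.

1. Culture wild type beside your line at every dose, including zero, because the line's own control cannot reveal a shared gain.
2. Match solvent, density and timing, so that handling cannot explain a difference.
3. Compare the uninduced genotypes first, since this tests your negative control. If they differ, judge every dose against identically treated wild type.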